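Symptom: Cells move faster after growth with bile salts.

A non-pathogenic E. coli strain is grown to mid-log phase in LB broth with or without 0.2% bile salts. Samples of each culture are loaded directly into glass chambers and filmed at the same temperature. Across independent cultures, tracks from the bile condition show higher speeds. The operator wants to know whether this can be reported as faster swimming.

Assessment: The ordinary reading is appropriate. Apparent motility gains with bile are suspect when they come from halos in soft agar, because bile salts can weaken the gel and let swimmers advance more easily. These recordings were made in broth, where there is no gel to weaken. Firmness tests and adjusted agar recipes are unnecessary.

Action: Complete the standard tracking analysis.

1. Apply the same frame rate, tracking settings and definition of a motile cell to both conditions.
2. Divide each swimmer's path length by its track duration to obtain speed.
3. Calculate average speed and motile fraction for each culture.
4. Compare conditions using cultures as the replicates, and give the difference with a confidence interval.

There is no need to confirm the finding by washing the cells and transferring them to bile-free plates. The response could subside once exposure ends, so a negative result would not overturn the recordings.

Reporting: State that cells swam faster in broth containing 0.2% bile salts, and specify the strain, bile preparation and temperature.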